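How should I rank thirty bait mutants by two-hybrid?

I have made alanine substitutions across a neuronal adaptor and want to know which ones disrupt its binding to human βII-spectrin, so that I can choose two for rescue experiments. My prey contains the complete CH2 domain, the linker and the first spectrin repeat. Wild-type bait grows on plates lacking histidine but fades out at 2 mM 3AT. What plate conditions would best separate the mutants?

Revisit the prey first, because you have almost no signal to lose. Your domain-boundary cut retains the first helix of CH2, which can suppress β-spectrin binding even with CH1 gone. Locate that helix by alignment and start a new prey just after it, keeping the same end. This can turn marginal growth into a strong interaction. Compare both preys against wild-type and empty bait across 0–200 mM 3AT, including 1, 2, 5 and 10 mM. If the gain is bait-dependent, rank your mutants with the shorter prey, checking for stickiness with an equivalently cut paralogue.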